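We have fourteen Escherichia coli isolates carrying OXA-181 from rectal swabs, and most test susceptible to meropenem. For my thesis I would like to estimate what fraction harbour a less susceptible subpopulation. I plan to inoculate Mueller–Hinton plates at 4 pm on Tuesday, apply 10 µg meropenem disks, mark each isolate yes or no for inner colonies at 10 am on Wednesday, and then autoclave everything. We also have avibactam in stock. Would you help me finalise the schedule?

Keep the plates until 8 am on Thursday, which makes 40 hours. OXA-181 is an OXA-48-like enzyme, and its producers can show wide, empty zones overnight before colonies emerge. Stopping on Wednesday could make your fraction too low.

On Tuesday, include a susceptible strain and add a disk holding 10 µg meropenem plus 5 µg avibactam to each plate. Incubate at 37 °C.

On Wednesday, measure diameters for susceptibility categories, count inner colonies and take photographs. Mark empty zones as undetermined and reincubate everything.

On Thursday, search for new colonies against the photographs. The susceptible strain's zone must remain clear, which argues against simple drug decay. Otherwise, repeat the run. Colonies around meropenem but none around the combination point to enzyme-dependent growth. Count an isolate as positive if E. coli colonies appeared on either day, and as screen-negative only if none did.

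Call your figure "screen-positive by 40 hours", because the best duration is unsettled and very rare subpopulations can escape detection. Before claiming heteroresistance, promptly compare colony and parent minimum inhibitory concentrations and run population analysis profiles.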